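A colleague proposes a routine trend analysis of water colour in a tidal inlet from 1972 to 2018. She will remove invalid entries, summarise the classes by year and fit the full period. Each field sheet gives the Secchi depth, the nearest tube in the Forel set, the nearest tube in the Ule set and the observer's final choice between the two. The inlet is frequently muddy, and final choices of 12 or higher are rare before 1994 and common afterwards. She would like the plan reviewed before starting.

The plan is sound, and the field sheets are the reason.

A long run of muddy water with hardly any classes from 12 to 21 would ordinarily need investigating. That pattern is known, on limited evidence, from coastal monitoring with incomplete equipment records. Observers there may have made little use of the Ule set, which holds those classes, or the water may have been greener. Because the classes alone cannot decide the matter, a fit across the end of the gap risks presenting a procedural change as browning. The response would be to count, year by year, how many turbid samples reached class 12, and to seek records of the sets used. Failing those, one would analyse clarity instead or show the colour trend with and without the doubtful years.

In this inlet, every sheet names a nearest tube from each set. That documents use of the Ule set at each visit, including those before 1994. The observers considered its colours and usually judged a Forel tube the better match. Whatever lies behind the later rise, it is not the introduction of the upper half of the scale.

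She can therefore work in the usual order:

1. Take the observer's final choice as the colour reading, and remove values outside 1-21.
2. Summarise the remaining readings by year and plot them.
3. Fit the trend from 1972 to 2018, inspect the fit as she would any other, and report its uncertainty.
4. State in the methods that the sheets document both sets throughout.
5. Describe the result as a change in observed colour, since these data do not identify its cause.

Cutting the years before 1994 would discard a valid baseline, and replacing colour with Secchi depth would answer a different question. I recommend going ahead with the full period.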